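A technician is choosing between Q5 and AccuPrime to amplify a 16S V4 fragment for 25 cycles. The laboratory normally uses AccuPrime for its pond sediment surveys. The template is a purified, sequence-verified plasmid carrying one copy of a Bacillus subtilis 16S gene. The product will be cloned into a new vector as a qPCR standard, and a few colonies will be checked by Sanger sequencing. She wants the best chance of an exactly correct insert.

A hasty choice of AccuPrime to limit 16S chimeras would accept extra base errors here for no benefit. The reason follows from how each faulty molecule arises.

A chimera needs an incomplete strand to anneal to a related but different template and be extended. Community DNA offers many such partners. Fidelity does not predict how often this happens, so survey enzymes should be compared on chimeras measured in a mock community.

This reaction contains one 16S sequence from one plasmid. An incomplete strand that changes partners lands on another copy of the same gene, and finishing it restores the same sequence. There is no second parent.

That leaves misincorporation. With an error rate e per base per doubling, an insert of L bases and d doublings, the expected errors per molecule scale with e × L × d. Cloning preserves whatever errors the chosen molecule carries, so lowering e raises the share of correct colonies.

She should use Q5 for its fidelity, clone the product and confirm the insert by sequencing as usual.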